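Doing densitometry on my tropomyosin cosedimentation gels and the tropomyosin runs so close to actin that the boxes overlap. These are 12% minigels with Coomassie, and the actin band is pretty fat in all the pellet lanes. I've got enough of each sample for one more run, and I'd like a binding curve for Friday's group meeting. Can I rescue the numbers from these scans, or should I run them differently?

Rerun them, using a gel with urea. A fat actin band spilling into the tropomyosin box biases the low points most, and those define the shape of your curve.

Tropomyosin migrates anomalously slowly in SDS gels containing urea, which usually puts it clearly above actin. Cast a 10% resolving gel with 6 M fresh urea, keep your usual sample and running buffers, and load about half as much, provided the faintest tropomyosin stays detectable. If you can only use precast gels, try 10% and run until the 25 kDa marker nears the bottom.

Before committing the samples, test the gel with actin alone, tropomyosin alone and a mixture mimicking your worst lane, because the shift varies with isoform. On the real run, include a few tropomyosin standards to check linearity. Plot the pellet ratio of tropomyosin to actin against free tropomyosin, subtract any pelleting without actin, and fit a Hill equation.

Meanwhile, the existing scans may give you a provisional curve. If the lane profiles show two peaks or a clear shoulder and aren't saturated, fit two peaks, taking the actin shape from an actin-only lane. A single merged hump can't be split reliably. If you also ran supernatants, they contain little actin, so total minus free tropomyosin gives an estimate of binding that would do for Friday, although it gets noisy near saturation.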